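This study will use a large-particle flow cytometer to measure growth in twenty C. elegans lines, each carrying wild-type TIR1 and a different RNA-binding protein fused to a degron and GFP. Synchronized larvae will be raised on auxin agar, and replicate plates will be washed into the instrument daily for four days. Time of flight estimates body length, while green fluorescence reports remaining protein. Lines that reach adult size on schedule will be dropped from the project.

The decision to drop a line will rest on two comparisons: 4 mM IAA against its ethanol vehicle, and 4 mM K-NAA against unsupplemented agar. The untagged TIR1 parent will receive all four treatments to reveal toxicity. Both comparisons are needed because worms that stall on one compound may mature on the other. The green channel cannot choose between them, since equally dim populations can have different fates. We will retain lines with a repeatable, target-specific defect in either comparison, and drop only those with confirmed depletion and normal development in both.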